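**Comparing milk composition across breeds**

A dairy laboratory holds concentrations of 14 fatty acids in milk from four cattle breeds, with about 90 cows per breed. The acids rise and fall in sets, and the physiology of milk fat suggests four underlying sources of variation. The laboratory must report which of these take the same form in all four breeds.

Judge sharing by the fit sacrificed when loadings are forced to be equal. Breed-by-breed PCAs each follow their own noise, and rotation may blend general with breed-specific patterns, so identical components often fail a .95 congruence requirement.

Standardize within breeds and fit Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with 4−s common columns in C and s breed-specific columns in Bᵢ. Start C from a pooled PCA and Bᵢ from the residuals. For a breed of nᵢ cows, obtain scores Fᵢ = √nᵢ·UVᵀ from the singular value decomposition Xᵢ[C, Bᵢ] = UDVᵀ. Regress the stacked data on the common scores to renew C, and each breed's data on its specific scores to renew Bᵢ. Iterate to convergence.

Plot explained variance for s = 0 through 4, and locate the elbow beyond which freeing another component gains little. Report that model's C, rotated separately from the specific loadings, after checking other starts and adjacent models.

The model assumes that common and specific scores are uncorrelated. Its reliability with so few groups is unestablished, so try it on simulated data of your own dimensions.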